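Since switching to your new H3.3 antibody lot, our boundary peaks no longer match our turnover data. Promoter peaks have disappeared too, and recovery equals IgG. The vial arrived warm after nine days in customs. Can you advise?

The antibody is most likely inactive, either from the shipment or from a faulty lot. With promoter peaks gone and recovery at IgG levels, these runs can't tell you anything about your boundaries.

- Request a replacement from a different lot, shipped cold with customs paperwork arranged beforehand. Include the lot number, tracking record and IgG comparison.
- Test it beside the suspect vial, any remaining old lot, H3K4me3 and IgG on one chromatin preparation. Use qPCR at two active promoters and a silent region before sequencing.
- If only the suspect vial fails, discard it. If everything fails, check the beads, buffers and chromatin.

Adding more antibody is unlikely to rescue it, so save your valuable samples until the replacement passes.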